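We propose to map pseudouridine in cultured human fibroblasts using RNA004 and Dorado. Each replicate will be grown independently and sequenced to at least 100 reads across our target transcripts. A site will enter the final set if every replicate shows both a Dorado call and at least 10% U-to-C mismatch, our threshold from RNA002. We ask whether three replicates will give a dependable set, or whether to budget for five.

Thin coverage is the standard objection to such designs, but 100 reads per replicate is ample for calling these targets.

My concern is that the entry rule depends on an artefact of an earlier instrument. Once a method stops making a particular error, a test that demands the error fails true cases, and it fails them again on each repetition.

Here the artefact is the C miscall, which on RNA004 can fall well below 10% even where every molecule carries pseudouridine. Real sites would be excluded consistently, and those near the threshold would have five chances to fail instead of three. The survivors could be a small, biased set that looks reassuringly reproducible. Since findings differ among laboratories, please check the size of this loss with matched modified and unmodified oligonucleotides.

I would keep three replicates and spend the balance on those standards and on an unmodified in vitro transcribed library, analysed with the same model and thresholds. Delete the mismatch condition, and do not treat C calls as modified reads. In each replicate, exclude variants, require 20 reference-matching reads classified as modified or canonical, and subtract the control's false-positive rate for the site's 9-mer from Dorado occupancy. Retain sites reaching 20%. Replicates share systematic errors, so report their agreement, but award high confidence only with independent evidence, such as chemical mapping in these fibroblasts.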